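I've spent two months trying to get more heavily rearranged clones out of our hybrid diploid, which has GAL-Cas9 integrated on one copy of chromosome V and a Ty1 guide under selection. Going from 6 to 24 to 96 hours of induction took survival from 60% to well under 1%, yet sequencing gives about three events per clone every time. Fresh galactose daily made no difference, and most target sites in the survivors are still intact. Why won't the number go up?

Most likely your survivors picked up a few events, then stopped cutting because they lost Cas9. Cutting at Ty1 makes loss of heterozygosity and of whole chromosomes far more frequent, and either can remove your single cassette. Longer induction then kills the cells still cutting and enriches these escapers, leaving their remaining targets intact.

Check your existing reads first, then consider these causes in order:

1. If cassette coverage is gone, often with the flanking SNPs from that homolog, Cas9 was lost. Save those clones for their rearrangements, but count the event that removed it separately, since you selected for it. You could keep Cas9 under selection, ideally on the guide plasmid, or integrate it on both homologs near a centromere, though that may just increase killing.
2. If the cassette remains, look for mutations in Cas9 or the guide, since selection only preserves the marker. Use fresh transformants for each round.
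3. If both are intact, induction may have failed. Check growth on galactose and blot for Cas9 after four hours, switching to an estradiol-inducible promoter if needed.

To confirm, give a few survivors either fresh Cas9 or fresh guide and see which restores killing on galactose.

For more events, I'd try repeated pulses from raffinose, with recovery in glucose. Six hours already gives you three events at 60% survival, and two to four may do as well. Keep several independent lines and check by PCR that each chosen clone retains Cas9 before the next round. Events may not keep adding up, so sequence a few clones after two rounds, first dropping the guide plasmid to stop leaky cutting. Change guides if the count stalls despite active Cas9.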